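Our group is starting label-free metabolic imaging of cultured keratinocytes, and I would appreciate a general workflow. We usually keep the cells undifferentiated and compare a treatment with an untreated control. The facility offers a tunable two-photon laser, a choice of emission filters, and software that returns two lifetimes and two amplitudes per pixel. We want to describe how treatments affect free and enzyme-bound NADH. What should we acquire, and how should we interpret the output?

Your most consequential choice is the excitation wavelength. It is tempting to label the two components free and bound NADH, but about a fifth of the protein in basal keratinocytes is keratin. Its blue fluorescence lasts around 1.5 ns and merges into the slow component while the fit still looks convincing. It also shares pixels with mitochondria, so segmentation cannot dependably exclude it.

First, set the laser within 720–750 nm and choose a filter near 450–470 nm. Stay out of 780–810 nm, where keratin's share of the signal increases rapidly.

Second, verify that choice locally. Record solutions of NADH, keratin, and the two together at intervals between 725 and 810 nm, followed by your cultures and a cell type without keratin. Lifetimes that drift toward 1.5 ns in your cultures, but not in the comparison cells, point to keratin. Adopt a single wavelength short of that drift.

Third, model each decay as a₁exp(−t/τ₁) + a₂exp(−t/τ₂), including convolution with the instrument response. An extra exponential is unlikely to separate keratin from bound NADH.

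Fourth, base group comparisons on distributions of the amplitude-weighted mean, τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). It reproduces better than either component but still contains keratin. Always describe the free-to-bound ratio a₁/a₂ as apparent. It is approximately the true ratio multiplied by (1 − k), with k being keratin's unknown share of the slow amplitude.

Fifth, run a keratin immunoblot for each treatment, since altered abundance can imitate altered metabolism. Where practical, image cells silenced for keratin 5 or 14 alongside non-targeting controls. Depletion can shorten τm even under short excitation, so never presume that your channel is clean.

Finally, treat these controls as warnings that cannot yield a numerical correction, because silencing may also shift pH, viscosity, or metabolism. Evidence beyond solutions and monolayers is thin, so repeat the checks if you move into tissue.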